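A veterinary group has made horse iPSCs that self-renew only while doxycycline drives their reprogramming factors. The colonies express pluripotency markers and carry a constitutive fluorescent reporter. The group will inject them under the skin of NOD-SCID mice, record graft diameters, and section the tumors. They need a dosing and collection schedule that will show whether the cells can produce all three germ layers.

The tissue available for sectioning is whatever grew during induction, minus whatever is lost afterward. Engraftment need not end transgene dependence, so that loss can be large.

For a sphere, V = πd³/6, and the fraction remaining is (d/d₀)³, where d₀ is the diameter at withdrawal. If the diameter halves in a week, only an eighth remains. A 10 mm graft would retain about 65 mm³, but a 4 mm graft only about 4 mm³. Brief induction followed by a month of withdrawal could therefore leave too little to score.

It follows that you should build tissue first and limit the time spent losing it. Supply 2 mg/mL doxycycline in drinking water from injection until each tumor nears 10 mm, allowing roughly seven weeks within humane limits. Change to plain water, measure daily, and collect after seven days, or earlier if the diameter halves or reaches 5 mm. Lineage markers can be detectable by then, so pair histology with βIII-tubulin, smooth muscle actin and SOX17 staining in reporter-positive cells.

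These timings rest on limited pig evidence, so check them against your horse grafts' daily measurements.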